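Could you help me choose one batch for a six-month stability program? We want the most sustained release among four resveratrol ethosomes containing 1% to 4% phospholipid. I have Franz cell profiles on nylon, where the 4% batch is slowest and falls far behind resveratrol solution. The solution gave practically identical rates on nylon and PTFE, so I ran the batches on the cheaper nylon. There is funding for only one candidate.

Hold off on choosing, because nylon may be creating that slow release by trapping vesicles. Membranes that agree on free drug can still rank ethosomes differently, so neither their agreement nor the wide gap from solution validates your ranking. Run all four batches, above all the 4%, on both membranes. Compare slopes against the square root of time, lags, and drug extracted from the used membranes with ethanol. If one membrane slows release, lengthens the lag and retains more, drop it. Choose your candidate on a membrane with short lags and little retention for every batch.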